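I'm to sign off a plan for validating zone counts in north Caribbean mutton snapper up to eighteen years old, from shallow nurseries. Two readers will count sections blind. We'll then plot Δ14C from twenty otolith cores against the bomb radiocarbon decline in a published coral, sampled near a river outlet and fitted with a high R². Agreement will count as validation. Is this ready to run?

The standard comes from one organism at one spot, and the unknowns from another. A borrowed standard passes off its source's habits as everyone's. Worm biologists meet this when they time nuclei moving along the gonad at one row per hour: that average hides a later slowdown, so late journeys come out too short.

My clock is the coral. If it lies above our fish, correctly aged cores will plot beneath it, while undercounted ones, assigned later birthdays, could land right on it. I'd be certifying ages that are too low.

That can happen in this region, even beside a river, for reasons not established. An excess of 5‰ hides about two years, and R² won't reveal it. So, not ready. I'll add 25 to 30 known-age samples from several sites across three decades, using whole age-0 otoliths and archived adult edges. Then I'll measure the coral's offset from their regression, and judge our cores against the otolith line.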